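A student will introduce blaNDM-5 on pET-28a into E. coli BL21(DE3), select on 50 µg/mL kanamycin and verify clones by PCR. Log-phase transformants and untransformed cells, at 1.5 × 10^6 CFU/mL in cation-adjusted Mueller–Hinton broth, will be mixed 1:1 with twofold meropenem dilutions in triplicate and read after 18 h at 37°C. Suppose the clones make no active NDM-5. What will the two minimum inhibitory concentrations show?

If there is no active NDM-5, I need to ask whether anything else in the transformants changes their response to meropenem. Kanamycin selection and PCR establish that the plasmid and gene are present, but neither demonstrates a working enzyme.

Could the backbone shift susceptibility? The pET-28a marker encodes an aminoglycoside phosphotransferase, which doesn't modify carbapenems, and the vector carries no β-lactamase of its own. Maintaining the plasmid may slow growth a little, but to register convincingly it would have to move the endpoint by more than the usual single twofold step. With no IPTG, expression is only leaky, and 18 hours gives slightly slower cells plenty of time to become turbid. Even some inactive protein production is unlikely to disturb the envelope enough to matter. Any kanamycin carried over from the starter culture will be heavily diluted, and the transformants resist it anyway.

I also wonder about the inoculum, since 1.5 × 10^6 CFU/mL initially sounds high. Mixing 1:1 brings it to 7.5 × 10^5, within the usual acceptable range, and both strains get the same number. With no carbapenemase destroying the drug, I expect little inoculum effect. The host's chromosomal AmpC is shared by both strains and offers no meaningful protection against meropenem.

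So I expect the two MICs to be the same, or within one twofold dilution, and both fully susceptible. As a rough estimate, they should lie around 0.015–0.06 µg/mL, so the final concentrations should extend down to about 0.004 µg/mL to capture the endpoints. The clones will be kanamycin-resistant and PCR-positive, yet as sensitive to meropenem as untransformed BL21(DE3).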